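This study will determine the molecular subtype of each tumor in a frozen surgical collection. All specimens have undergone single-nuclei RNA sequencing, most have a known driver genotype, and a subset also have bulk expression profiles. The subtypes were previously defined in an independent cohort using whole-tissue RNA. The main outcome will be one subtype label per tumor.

**Primary profile.** We will sum raw counts from neoplastic nuclei only, identified by markers and inferred copy-number changes, without integration by patient. Recovered nuclei need not mirror contributions to bulk RNA, so including normal cells could displace tumors from their subtypes. All-nuclei sums will serve as a comparison.

**Alignment.** Each set will be quantile-normalized to the log-scale reference. Reference expression will be modeled on batch and genotype, with zero weight for samples lacking a genotype or dominated by normal tissue. Each gene's offset, mean(observed − expected for genotype) across our genotyped tumors, will be subtracted throughout that set.

**Assignment.** We will retain the reference's clustering genes, fill gaps with the mean of the 15 nearest bulk samples by cosine distance, and apply the reference centering. Neighbors in the fixed embedding will supply labels. Sparse samples whose calls change on resampling will remain unassigned.

**Validation.** Because findings vary between laboratories, both constructions will be tested against matched bulk profiles. Discordant tumors will default to the primary call and be reported with their neoplastic fraction and dominant normal cell types.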